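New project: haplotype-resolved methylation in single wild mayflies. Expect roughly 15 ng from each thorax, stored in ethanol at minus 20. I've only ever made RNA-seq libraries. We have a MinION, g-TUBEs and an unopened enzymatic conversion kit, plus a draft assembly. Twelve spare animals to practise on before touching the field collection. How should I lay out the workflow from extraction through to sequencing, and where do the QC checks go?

I'd shear, ligate the kit adapters, convert, amplify by long PCR, then make a nanopore ligation library, since 15 ng is too little for efficient native sequencing. Check that your kit includes adapters and primers, and buy formamide and a long-range polymerase that tolerates uracil.

- Extract with proteinase K and magnetic beads after blotting off the ethanol, using low-bind tubes. Check yield by Qubit and size by TapeStation, ideally mostly above 15 kb.
- Add unmethylated lambda and methylated pUC19 controls, then shear to about 8 kb by g-TUBE and recheck size. Skip shearing if the DNA is already that short. Use intact lambda, since short controls can flatter conversion.
- Repair ends, ligate adapters and oxidise. Elute bead cleanups for 10 minutes at 37 °C, without overdrying, using just 6.6 µl after oxidation.
- Denature with 13.4 µl of formamide (about 67%) at 80 °C for 10 minutes, then chill. Hot NaOH can break long strands, and the usual 20% formamide at 85 °C gives less long library, probably through heat damage. Deaminate directly in the standard 100 µl reaction, which tolerates the extra formamide. If your kit uses a smaller volume or another enzyme formulation, first try both formamide conditions on a split sample. In practice runs, test cleaned aliquots from before and after denaturation by long PCR, and shorten the heating if yield collapses.
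- Amplify with about a minute of extension per kilobase, testing 12 to 18 cycles. Aim for several hundred nanograms at 3 to 6 kb, and remove short products with beads.
- Sequence shallowly first, looking for lambda conversion around 99.5%, pUC19 CpG methylation above 95%, and good mapping with a conversion-aware method. Then aim for 30x after deduplication, budgeting 10 to 20 Gb per flow cell.

Wild animals each need their own variant calls, and conversion confounds C/T and G/A SNPs. Reserve 2 to 3 ng beforehand for an unconverted short-read library, then phase those SNPs with the long reads, ignoring C/T sites on original top strands and G/A on bottom strands.

Learn on purchased DNA, then use four spares for extraction, four for conversion and four for a full rehearsal. Measure global methylation in the first successful one, because insect levels can be very low. If long libraries stay thin, fall back to 3 kb fragments or short-read EM-seq.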